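At a glance, I'd have taken every labelled channel in a Cdh5-CreERT2 mouse placenta for a fetal vessel. My reading says otherwise. This genetic tag for vessel lining also marks trophoblast, the tissue bordering maternal blood, probably because it too expresses Cdh5. Vessels get overcounted unless separate stains identify them. So "specific" only covers the cells that somebody has examined.

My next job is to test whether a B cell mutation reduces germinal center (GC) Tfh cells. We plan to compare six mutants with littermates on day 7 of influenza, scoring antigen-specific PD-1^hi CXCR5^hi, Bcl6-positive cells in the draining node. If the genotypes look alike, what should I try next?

My gate is a tag too, and it earned its name in nodes with established GCs. On day 7 those have yet to form. My trophoblast, so to speak, would be recently primed T cells, which can enter the high gate with only as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Dendritic cells induce that level, while the much higher one requires B cells. I could therefore declare the mutation harmless before reaching the step it affects.

Unlike in the placenta, a yes-or-no stain won't rescue me, since both stages are Bcl6-positive. I need its amount, along with evidence of GCs.

I'd repeat at days 7 and 14 with unchanged gates, counting GC B cells and imaging GL7+ IgD-negative areas. From Bcl6 mean fluorescence intensities, I'd calculate (high − naive) / (intermediate − naive), keeping the raw values too. Labs don't all agree on this pattern, so I must check that littermates go from about 1 to well above it. Then I'd compare genotypes, accepting cells as GC-Tfh only where GCs are present and Bcl6 clearly exceeds the intermediate level.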